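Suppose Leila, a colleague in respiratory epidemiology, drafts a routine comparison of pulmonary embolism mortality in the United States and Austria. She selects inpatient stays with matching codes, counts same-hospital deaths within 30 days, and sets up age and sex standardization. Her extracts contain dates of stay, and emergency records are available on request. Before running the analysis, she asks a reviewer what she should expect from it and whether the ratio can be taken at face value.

Leila should expect her U.S. rate to leave out emergency department deaths before admission, which lowers measured mortality. If Austria includes them, her ratio will be tilted against Austria. The distortion is established for heart attacks compared between Germany and the U.S., but its size there is no forecast for embolism. It may depend on admission practices and how quickly patients die.

Her first task is to ask where Austria records such deaths. She should then request emergency records for each source that omits them and count unadmitted deaths with embolism as the first diagnosis. That count goes into both totals: (inpatient deaths + added deaths)/(inpatient cases + added deaths).

As a separate sensitivity analysis, she should delete same-date admissions and discharges from both inpatient extracts, whatever their outcome. She should not assume this will yield the same ratio. If her conclusion turns on it, she can compare each country's share of deaths on the arrival date and check sampled emergency records for unadmitted deaths.

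Unless almost no deaths prove missing, she should withhold any ranking until the corrected ratios stand beside her original one.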